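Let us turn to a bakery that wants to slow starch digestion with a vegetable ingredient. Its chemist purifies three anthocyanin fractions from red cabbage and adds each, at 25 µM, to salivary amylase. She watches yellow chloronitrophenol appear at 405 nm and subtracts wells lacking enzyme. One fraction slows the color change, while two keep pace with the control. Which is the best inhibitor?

She cannot say yet. Black carrot pigments, even purified, can exaggerate apparent product formation enough to conceal inhibition, despite blank subtraction. Cabbage may behave differently, and laboratories report mixed findings, so test it by measuring heat.

Put 1 mM substrate in a titration calorimeter at 37 °C, with or without 100 µM pigment. Inject enzyme once, to about 5 nM. An inhibitor lowers the initial power and lengthens the reaction, leaving total heat similar. Now repeat at 25 µM, because dose alone could explain the difference. If only heat reveals inhibition there, rank by heat.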